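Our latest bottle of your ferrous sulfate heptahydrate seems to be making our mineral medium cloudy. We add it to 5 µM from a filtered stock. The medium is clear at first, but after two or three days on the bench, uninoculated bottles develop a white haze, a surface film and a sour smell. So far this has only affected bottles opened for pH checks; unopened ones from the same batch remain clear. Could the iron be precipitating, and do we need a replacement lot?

This sounds like microbial contamination introduced during the pH checks, and you shouldn't need a replacement lot. A surface film and sour smell developing over several days point to growth, and your unopened bottles contain the same iron yet stay clear. At 5 µM, any iron precipitate would be barely visible and would have no smell.

Autoclave and discard the affected bottles, and treat any others that were opened, along with cultures grown from them, as suspect. For future pH checks, remove a few milliliters with a sterile pipette, measure in a separate tube and discard that sample. The electrode is the likeliest source if it went into the bottles, so clean it and replace its storage solution.

To confirm, examine a drop by phase contrast before discarding, or spread 100 µL from a cloudy and an unopened bottle on R2A or nutrient agar and incubate at 25 to 30 °C for two to three days. You should see growth only from the cloudy one. If the unopened bottle also yields colonies, plate your stock solutions and check the sterilization step. Otherwise, the unopened bottles are fine to use.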